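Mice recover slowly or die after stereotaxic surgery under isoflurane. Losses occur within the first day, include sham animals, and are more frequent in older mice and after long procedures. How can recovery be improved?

Hypothermia is the likeliest cause, compounded by dehydration and excessive anaesthetic depth. Sham losses point to perioperative care.

1. Hold rectal temperature at 36.5 to 37.5°C with a feedback pad, and recover mice in a cage half on a warming mat.
2. Give warmed saline subcutaneously, 10 to 20 ml/kg, and put wet food on the floor.
3. Maintain isoflurane at 1 to 1.5%, adjusting to abolish toe pinch. Older mice need less. Gasping means checking depth, ear bars and nose clamp.
4. Give meloxicam, 5 mg/kg, and local anaesthetic, since pain suppresses feeding.

Log temperature and breathing every ten minutes to separate cooling from overdose, and aim to finish within an hour. If deaths continue, have the vaporiser checked and ask your vet for necropsies.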